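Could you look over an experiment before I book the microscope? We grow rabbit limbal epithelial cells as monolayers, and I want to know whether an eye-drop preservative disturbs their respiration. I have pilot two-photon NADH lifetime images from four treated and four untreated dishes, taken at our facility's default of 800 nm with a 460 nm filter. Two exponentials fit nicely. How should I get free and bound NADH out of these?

Change the excitation to 720–750 nm before you collect anything else. Limbal cells are rich in keratin, which emits in your channel with a lifetime near 1.5 ns. Your software will count it as bound NADH and still fit nicely. The interference climbs steeply from about 780 nm, so keratin may dominate your pilot. Mitochondrial masks will not reliably help, because the filaments share those pixels.

Here is how I would use the booking.

1. Image NADH, keratin and a mixture of the two from about 725 to 810 nm, collecting near 450–470 nm. This shows where keratin takes over on your instrument.

2. Repeat the sweep on your cells and on keratin-free cells, such as fibroblasts. If only yours climb toward 1.5 ns, suspect keratin. Choose one wavelength below the climb, perhaps 735 nm, for every dish.

3. Fit a₁exp(−t/τ₁) + a₂exp(−t/τ₂), convolved with the instrument response. Do not expect a third term to isolate keratin, whose lifetime lies within the range for bound NADH.

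4. Compare treated and untreated distributions of τm = (a₁τ₁ + a₂τ₂)/(a₁ + a₂). This is more repeatable than the separate components, though it still contains keratin. Label a₁/a₂ as an apparent free-to-bound ratio, since it probably reads low.

5. Immunoblot for keratin in both groups. If the preservative changes its abundance, that alone could resemble altered respiration.

6. If feasible, silence keratin 5 or 14 beside a non-targeting control. A shorter τm would suggest that keratin contributes even at your new setting.

Silencing can also change metabolism, pH or viscosity, so treat it as a warning test and derive no correction from it. The support for this approach comes mainly from solutions and keratinocyte monolayers, which makes the sweep on your own cells worth the time.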